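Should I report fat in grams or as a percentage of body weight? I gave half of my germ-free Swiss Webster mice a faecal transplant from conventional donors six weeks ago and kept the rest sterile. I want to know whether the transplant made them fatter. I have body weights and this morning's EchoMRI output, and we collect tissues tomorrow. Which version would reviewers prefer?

Neither version will answer your question reliably. Use tomorrow's collection to weigh fat depots blind, and make those your main result.

Your sterile mice probably have caeca of about 3 g, whereas colonisation shrinks the organ towards 0.5 g. EchoMRI seems to assign germ-free caecal contents unpredictably to fat or water. The false signal may be slight in one mouse and approach half the fat reading in the next, so a real gain after transplant could disappear.

Percentages add a second problem, as about a tenth of germ-free body weight is caecum. Subtracting it repairs the denominator, but the grams of fat remain wrong. The error is too erratic for a correction factor. Cutting out the caecum and rescanning is also unsafe, since that procedure can itself increase fat readings in conventional mice.

You will need two people.

1. Keep today's lean mass values. The caecum affects them fairly evenly across groups, so they can serve as a covariate.
2. Agree on anatomical boundaries for each depot, and code the animals.
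3. Have the first person record body weight, remove the caecum and weigh it full, out of the other's sight. Its size would reveal the treatment.
4. Have the blinded second person excise and weigh interscapular brown, inguinal white and visceral white fat.
5. Analyse each depot in grams. To allow for size, fit depot mass = intercept + transplant effect + slope × lean mass. Body weight minus full caecum can replace lean mass, but total weight should not.
6. Describe the results as an index of adiposity, since dissection misses some fat.

The evidence for the scanning error is limited to young, chow-fed males in one laboratory, without chemical carcass analysis. Check your own mice by graphing scanner fat against total depot weight. An upward shift or greater spread among the sterile animals suggests that the caecum is interfering.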